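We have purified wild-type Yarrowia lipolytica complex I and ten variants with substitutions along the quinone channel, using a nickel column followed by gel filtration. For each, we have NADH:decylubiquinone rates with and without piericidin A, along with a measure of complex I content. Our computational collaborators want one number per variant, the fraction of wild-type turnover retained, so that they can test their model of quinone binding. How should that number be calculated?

The usual calculation divides each NADH rate by complex I content and then by the wild-type value. It wrongly assumes that complex I supplies the whole signal. Yarrowia's alternative dehydrogenase, NDH2, catalyzes the same reaction and can survive both columns, so:

v(NADH) = C + N + B

Here C is complex I turnover, N is NDH2 turnover and B is background. NDH2 ignores piericidin, so if a fraction f of complex I activity escapes inhibition:

v(NADH, inhibited) = fC + N + B

When C is zero, these rates are equal, and a dead variant looks active and resistant. Subtracting them gives (1 − f)C, which erases the activity of a truly resistant variant. Nor can N be borrowed from wild type, since it varies between preparations.

N must therefore be removed experimentally. Complex I oxidizes deamino-NADH (dNADH), while NDH2 essentially does not:

v(dNADH) = C + B

1. Check each preparation by SDS-PAGE for an extra band near 60 kDa.
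2. At 32 °C, prepare 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS.
3. Add 0.5 µg/mL enzyme and 200 µM decylubiquinone, with and without 1 µM piericidin A.
4. Start with 200 µM dNADH, running NADH alongside to reveal N.
5. Fit the linear fall in A340 − A380. Then v, in µmol/min/mg, is |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path in cm × enzyme in mg/mL).
6. Estimate B from inhibited wild type with dNADH.

For variants clearly above B, the fraction retained at equal content is (v − B)/(v of wild type − B). Titrate piericidin for any that stay above B when inhibited.

Finally, dividing a raw rate by relative content q gives C/q + B/q, so one-quarter content quadruples the background. Send your collaborators "not above background" for variants at baseline, and list content separately.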